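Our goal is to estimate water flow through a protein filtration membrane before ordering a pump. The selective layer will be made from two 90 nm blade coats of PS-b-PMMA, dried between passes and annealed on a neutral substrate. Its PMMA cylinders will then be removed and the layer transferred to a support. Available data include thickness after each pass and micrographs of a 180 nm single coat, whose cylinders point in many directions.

The obvious starting point is to take pore connectivity from the 180 nm single coat. That could badly underestimate flow. Stacked coats seem to order individually before they merge, and they can keep an orientation that one thick coat does not reach in the same anneal. We will settle the structure first.

After verifying roughly additive thicknesses, we will anneal one 90 nm coat. If it orders vertically, we will provisionally expect both layers to do so and fuse into through-channels.

Support for this expectation is qualitative, so we will test it. Double coats and 180 nm single coats will be heated at 250 °C for about 5, 60, 300 and 1200 seconds, then quenched below the glass transition. Cross-sections, prepared by metal oxide infiltration and polymer removal, will show whether the cylinders join and stay upright.

Only for straight, continuous pores will we estimate flux as J = nπr⁴ΔP/(8μL). Here n is through-pores per unit area in the double coat, r is pore radius, ΔP is pressure drop, μ is viscosity and L is thickness. Otherwise, we will measure flow directly.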